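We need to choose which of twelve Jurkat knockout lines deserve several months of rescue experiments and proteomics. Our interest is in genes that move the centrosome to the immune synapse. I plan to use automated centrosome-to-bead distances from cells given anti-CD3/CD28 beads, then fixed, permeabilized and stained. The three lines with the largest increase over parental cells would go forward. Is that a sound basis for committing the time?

Your ranking uses beads with Jurkat cells, and nothing establishes that the beads stay outside. These cells can engulf anti-CD3-coated beads. A knockout that changes uptake could therefore move up or down your list without changing polarization. How large that bias would be isn't established.

Rank the lines on a surface they cannot engulf:

1. Treat glass chambers with anti-mouse IgG (25 µg/ml, one hour, 37°C).
2. Load 1 × 10^5 cells with UCHT1 anti-CD3 (1 µg/ml, 20 minutes, on ice).
3. Plate for 15 minutes at 37°C, fix in warm 4% paraformaldehyde for 20 minutes, and stain centrosomes.
4. Score all cells in random z-stacks, at least 70 per line, requiring a central centrosome at the glass in xz and yz.
5. Base cutoffs on non-activating adhesive wells, and consider normalizing centrosome height to cell height.

The bead assay is usable only if fresh samples, labeled for exposed bead antibody before permeabilization, show rare and similar uptake across lines, and you score only external beads. Without that evidence, choose your three candidates from the glass assay.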